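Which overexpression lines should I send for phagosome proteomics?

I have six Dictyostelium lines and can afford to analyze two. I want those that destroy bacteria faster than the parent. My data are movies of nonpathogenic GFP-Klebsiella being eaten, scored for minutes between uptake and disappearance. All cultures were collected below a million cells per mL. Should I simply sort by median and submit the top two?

Best answer: That ranking could be mostly noise. At such densities the parent typically finishes within five minutes, so improved lines have hardly any room to stand out. Before paying for proteomics, grow the parent to several densities spanning 2–5 × 10⁶/mL. Adopt the lowest at which half the ingested bacteria remain fluorescent for around 17 minutes while the amoebae crawl and eat normally. Verify this yourself, since it may vary between strains. Refilm every line at that same density, always alongside the parent, and select those that win across independent experiments. Harvest your proteomics samples there too, as the advantage may depend on density.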